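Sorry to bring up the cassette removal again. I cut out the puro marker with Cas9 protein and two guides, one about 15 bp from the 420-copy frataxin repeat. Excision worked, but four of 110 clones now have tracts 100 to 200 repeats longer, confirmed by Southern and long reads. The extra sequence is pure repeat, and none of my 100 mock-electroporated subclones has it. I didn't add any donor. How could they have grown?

Most likely, repair of the nearby cut expanded them. A double-strand break beside a long frataxin repeat can add a hundred or more copies in a few percent of clones while leaving most unchanged. Cells can copy extra repeats from their own DNA, so no donor is needed. The effect may not hold in every lab or line, and four of 110 versus none of 100 isn't statistically decisive, so check it with the test below.

The mechanism isn't settled, but there are three routes worth considering, likeliest first:

1. Resection ran through the 15 bp into the tract, and the exposed end invaded the sister chromatid out of register, copying some repeats twice.
2. The new strand slipped or repeatedly detached and reannealed during repair synthesis. This can accompany the first route, and both leave pure repeat, so your reads probably won't separate them.
3. You cloned out rare, already expanded cells. The mocks argue against this without excluding it. Small-pool PCR on the parent would check, and starting from a freshly sized subclone would limit it.

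I'd first inspect the excision junctions in your existing long reads. Deletions running toward the tract, particularly in the expanded clones, would support resection, although a clean junction doesn't rule it out.

For a direct test, electroporate the parent with the near guide alone, the far guide alone, and Cas9 with a nontargeting guide. Compare pools by small-pool PCR or targeted long reads after about a week, counting contractions too. Instability specific to the near guide would implicate that cut. If the pools are too noisy, size 200 to 300 clones per condition, since the events are rare.

If you just need the marker out, use two or three of your excised clones that still carry 420 copies and intact flanks, and resize them after expansion. Next time, move the cut a few hundred bases away if the design allows, or flank the cassette with loxP or FRT sites, which avoids resection but leaves a small scar.

Freeze the four longer clones early, too. If their junctions and karyotypes are sound, you have a useful isogenic length series, with the excised but unexpanded siblings as controls.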